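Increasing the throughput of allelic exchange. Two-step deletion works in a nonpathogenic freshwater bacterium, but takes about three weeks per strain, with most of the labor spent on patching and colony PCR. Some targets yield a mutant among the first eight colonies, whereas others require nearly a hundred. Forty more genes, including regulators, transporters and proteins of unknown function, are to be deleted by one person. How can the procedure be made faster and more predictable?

Run staggered batches of 12 to 16 genes in 96-well format, and cap the screening.

1. Build all constructs together with matched 1 kb arms to reduce crossover bias.
2. Carry forward two integrants from each crossover side, since they can give very different mutant frequencies.
3. Replace patching by pinning counterselected colonies, including small ones, onto plates with and without antibiotic.
4. Test eight sensitive clones by PCR, then 40 more in pools of four if needed. The shorter deletion product amplifies preferentially.
5. Move failures to a removable resistance cassette, which selects against revertants, or to CRISPRi if they may be essential. For envelope or osmotic homeostasis genes, also try construction in a defined minimal medium, since a low-osmolarity broth may prevent recovery of fragile mutants.

If many targets stall, Cas9 cutting of the wild-type allele is worth establishing. Any existing TnSeq data will help flag costly deletions beforehand.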